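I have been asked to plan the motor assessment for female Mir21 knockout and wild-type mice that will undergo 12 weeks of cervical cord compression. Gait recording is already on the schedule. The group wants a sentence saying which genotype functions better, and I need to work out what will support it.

Normally I would rank them by stride length, but that would penalize the stronger performers. Female knockouts in this model have shorter hindlimb strides than wild types despite faster swimming and longer times on a rotating rod. I can suspect pain guarding, though I cannot assert it.

Above all, I need swim speeds, taken at 25–30°C from uninterrupted swims that avoid the walls. I also need filament withdrawal counts for sensitivity, shams of each genotype for baseline differences, and strides matched for walking speed. If the rankings split, I will write two sentences, one about walking and one about performance.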